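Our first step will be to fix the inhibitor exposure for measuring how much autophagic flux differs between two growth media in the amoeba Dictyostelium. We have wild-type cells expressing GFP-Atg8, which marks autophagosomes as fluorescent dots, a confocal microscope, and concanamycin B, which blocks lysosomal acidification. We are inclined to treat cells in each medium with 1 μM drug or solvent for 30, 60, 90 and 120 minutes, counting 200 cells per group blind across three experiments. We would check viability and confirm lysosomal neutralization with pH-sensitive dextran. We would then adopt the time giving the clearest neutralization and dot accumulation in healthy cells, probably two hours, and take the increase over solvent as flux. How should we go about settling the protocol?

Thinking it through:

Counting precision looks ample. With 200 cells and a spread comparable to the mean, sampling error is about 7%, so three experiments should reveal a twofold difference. Precision does not tell us what we are counting, however. Concanamycin disables a proton pump used in several compartments, so cells could remain alive while their membrane traffic changes considerably. If GFP-Atg8 then collected in aggregates or on other membranes, we would score that as flux. Dextran would still show neutralization, and choosing the strongest accumulation could favour the most contaminated time.

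How could we separate the two? True flux must vanish in cells that cannot build autophagosomes, so a drug response remaining in such cells would mark an exposure we cannot trust. Reasoning cannot say when that begins, so we have to measure it.

We should express the reporter in a matched atg1 knockout and take both strains through the planned series, comparing each with its own solvent control in each medium. We then adopt one time with impaired lysosomes and a reproducible wild-type increase, before the knockout responds, even if neutralization is unfinished. If none exists, we change the dose or inhibitor. This should give a credible relative comparison, though it may exclude two hours.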